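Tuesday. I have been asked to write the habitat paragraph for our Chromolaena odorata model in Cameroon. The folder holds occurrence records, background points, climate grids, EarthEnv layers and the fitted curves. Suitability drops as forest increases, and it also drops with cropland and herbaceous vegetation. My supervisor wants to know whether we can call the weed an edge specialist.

I can't say yet. These scores blend cover with agreement between source maps, so curves that all fall could be following classification uncertainty. I'll take each pixel's highest score across all land classes, counting those we dropped but leaving out open water. Then I'll map that beside suitability and compare presences with background. If the best sites have unusually low maxima, I'll report that land cover there is uncertain and claim neither edges nor avoidance. Real patchwork, ill-fitting classes and mapping mistakes would look alike without fieldwork or independent, finer imagery.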